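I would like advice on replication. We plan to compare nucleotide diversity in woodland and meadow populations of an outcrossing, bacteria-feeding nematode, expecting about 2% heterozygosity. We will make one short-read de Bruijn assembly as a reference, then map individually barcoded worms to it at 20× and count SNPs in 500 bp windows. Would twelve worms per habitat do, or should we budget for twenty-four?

All your replicates will be measured against one standard, itself built from variable material. If a standard lists two variants as separate entries, observations sort themselves between the entries and appear not to vary. Replication cannot remove that shared bias.

Your reference could do this, probably by placing alleles on different contigs. Reads would map to whichever allele they resemble, and diversity would be underestimated in both habitats. Affected windows could even pass for selective sweeps.

Settle the reference before the sample size. One slight parameter change can shatter such an assembly, leaving it roughly half again too long with redundant fragments, yet missing real sequence. Which settings fail depends on the data, so try several adjacent ones. Map the reference's own reads back to each, remove duplicates, and divide SNP count by length. Compare that figure, along with depth and total size, with estimates from the raw k-mers. Long, shallow and SNP-poor indicates expansion, whereas deep, SNP-rich regions suggest collapse. Keep a contiguous assembly that matches, map a few worms per habitat to it, and use their variation to choose between twelve and twenty-four.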